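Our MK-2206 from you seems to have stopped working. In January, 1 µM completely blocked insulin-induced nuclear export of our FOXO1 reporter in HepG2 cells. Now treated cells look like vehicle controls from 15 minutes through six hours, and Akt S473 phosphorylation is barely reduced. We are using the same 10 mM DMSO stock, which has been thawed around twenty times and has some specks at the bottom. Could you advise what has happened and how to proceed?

Most likely the MK-2206 has precipitated, so your cells are getting much less than 1 µM. DMSO absorbs water each time the tube is opened, which lowers solubility and would explain the specks. The persistent S473 phosphorylation also points to the compound rather than your reporter.

- The best fix is a fresh stock. Let the powder reach room temperature before opening, dissolve it at 10 mM in newly opened anhydrous DMSO, and store single-use aliquots at −80°C.
- If you have no powder, warm the sealed stock to 37°C for ten minutes, then vortex or sonicate. Even if it clears, its concentration is uncertain, so use it only for troubleshooting.
- To confirm, compare old and fresh stocks at 0.1, 1 and 3 µM with matched DMSO. Dilute into warm medium just before use, pretreat for 30 to 60 minutes, and keep the drug present during stimulation. Read the reporter and S473 after 15 to 30 minutes of insulin.

If fresh stock restores the block at 1 µM, discard the old tube. If both fail, check whether the insulin dose or serum content has changed since January, then repeat with early-passage cells. Should that also fail, send us the lot number and your blot so we can look into the material.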